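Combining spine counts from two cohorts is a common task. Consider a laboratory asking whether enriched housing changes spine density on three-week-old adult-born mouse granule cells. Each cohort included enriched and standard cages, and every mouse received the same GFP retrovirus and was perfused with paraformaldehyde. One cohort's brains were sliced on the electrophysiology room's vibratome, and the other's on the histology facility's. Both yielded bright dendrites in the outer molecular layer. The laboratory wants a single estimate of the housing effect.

Before combining densities, establish what state the tissue was in when it was cut. Immature granule cells that are patched, filled and then fixed in living slices can show roughly 45% lower density than perfusion-fixed cells, however bright the label. Densities from those two preparations should never be pooled. Here, every brain was fixed by perfusion before it reached either vibratome. The cohorts share one preparation, and the ordinary combined analysis is appropriate, with no scaling.

1. Apply the same inclusion rules to both cohorts. Select cells of the same age and segments in the outer molecular layer, and exclude segments damaged at a cut surface.
2. Acquire stacks with the same objective, voxel size and range of depths. Confirm that brightness is comparable between housing groups, because weak labeling conceals thin spines.
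3. Code the files so that the person counting knows neither housing nor cohort. Use one written definition of a spine throughout.
4. Trace each segment in three dimensions. For each cell, divide total spines by total traced length to obtain spines/µm.
5. Average the cells within each mouse, since cells from one animal are not independent replicates.
6. Fit a model to the mouse means with housing and cohort as factors. Include cage as a random effect where mice shared cages. The cohort term absorbs routine batch differences.
7. Plot the housing effect for each cohort to confirm that a single estimate describes both reasonably well.
8. Report the group means, their difference with a 95% confidence interval, and the enriched-to-standard ratio. State the fixation method, marker, cell age and layer.

The resulting densities can serve directly as a baseline for later perfusion-fixed experiments with the same marker, cell age and layer.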